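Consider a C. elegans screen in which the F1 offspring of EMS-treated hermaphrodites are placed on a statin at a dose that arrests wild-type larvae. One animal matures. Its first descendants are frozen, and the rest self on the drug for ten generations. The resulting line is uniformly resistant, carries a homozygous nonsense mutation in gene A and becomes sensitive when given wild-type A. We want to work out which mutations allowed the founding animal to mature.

New mutations in an F1 are ordinarily heterozygous, so the founder was a/+. If a is recessive, something else contributed. Suppose the founder was a/+; b/+, with two recessive loss-of-function alleles jointly weakening one complex. Suppose also that a/a resists alone and b/b leaves no offspring.

Selection drives a toward fixation, making b dispensable. Now follow b without selection or linkage maintaining it. Each selfing heterozygote yields one quarter +/+, one half b/+ and one quarter dead ends. After n generations, heterozygotes have relative weight (1/2)^n, and noncarriers have accumulated weight [1 − (1/2)^n]/2. Dividing the first by their sum gives the carrier share among fertile animals:

2/(2^n + 1).

That is about 6% at five generations and 0.2% at ten. Selection and linkage delay the decline, but the late line can breed true and be rescued by A while lacking b entirely. The procedure follows from this.

1. Because b is commonest at the start, sequence the earliest unbackcrossed freeze with the parent. This matters most. Never reject a variant for disappearing later.
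2. Because b cannot fix, keep heterozygous calls as well as homozygous ones, including fractions well under 0.5. Retain missense, nonsense, splice and frameshift changes, even in essential genes.
3. Map, then apply RNAi to every candidate in wild type on the statin, continuing after A scores. Partial knockdown can expose essential genes, but negatives exclude nothing.
4. Recreate a cleanly and test a/+ and a/a. Rescue plus mimicry by RNAi predicts that a/+ will fail, which calls for a partner search.
5. Compare a/+; b/+ with both single heterozygotes at the original dose. Score many, since survivors may be scarce and scrawny. Survival of only the double supports the model.
6. Balance b, and genotype thawed stocks.

The derivation shows that loss is possible, but direct evidence is sparse and its frequency is unknown. If recreated a/+ animals reproduce the founder's phenotype, no partner is needed.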